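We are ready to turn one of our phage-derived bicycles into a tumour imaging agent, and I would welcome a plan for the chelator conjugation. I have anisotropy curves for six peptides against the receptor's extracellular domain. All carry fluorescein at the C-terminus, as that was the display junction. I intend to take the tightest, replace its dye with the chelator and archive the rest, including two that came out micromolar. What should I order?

Start by ordering all six unlabelled, because you may not have identified the best parent yet. You have ranked fluorescein conjugates, and your imaging agent will contain no fluorescein. Surviving display does not show that a terminus accepts a dye, so either micromolar candidate could be a nanomolar binder hampered by its label. This is a known possibility of unknown frequency, which you can test directly.

First, measure the six unlabelled peptides against the receptor by surface plasmon resonance and choose your lead from those values. Archive a candidate as weak only when this measurement agrees.

Second, if the budget stretches, buy N-terminal fluorescein versions with matching short spacers. Titrate receptor into about 1 nM of each and compare with your existing curves. A difference far outside replicate variation suggests which end to try first for the chelator.

Finally, make the chelator conjugate and measure its affinity afresh, aiming to stay within a few-fold of the parent. Neither the phage nor the dye can vouch for a different cargo.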